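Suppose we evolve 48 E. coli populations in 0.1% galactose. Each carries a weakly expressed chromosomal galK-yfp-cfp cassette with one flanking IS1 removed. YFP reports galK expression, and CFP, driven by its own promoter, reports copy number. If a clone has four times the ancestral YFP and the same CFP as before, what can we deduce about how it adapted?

Expression is roughly galK copies multiplied by output per copy. CFP counts cfp copies, so dividing YFP by CFP gives output per copy only if both genes multiply together. In this system that assumption fails: some clones gain galK copies with CFP unchanged, probably through duplications ending before the marker. Fourfold YFP therefore fits either extra copies or a stronger promoter.

We need to count galK itself. In qPCR, product grows by a factor E per cycle, so starting template is proportional to E^(−Ct). Defining ΔCt as ancestor minus clone makes the template ratio E^ΔCt. Dividing by that ratio for a reference outside the amplified region cancels DNA input, giving the Pfaffl formula:

Copies = E_galK^ΔCt_galK / E_ref^ΔCt_ref.

Each E is 10^(−1/slope), from Ct plotted against log10 input for a genomic DNA dilution series.

Grow the clone, an ancestral-looking sibling and the single-copy ancestor overnight in evolution medium, extract DNA, run both reactions in triplicate and sequence the promoter. Score raised dosage as amplification, and call this clone a single-copy promoter mutant only with a ratio near one and a changed promoter.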